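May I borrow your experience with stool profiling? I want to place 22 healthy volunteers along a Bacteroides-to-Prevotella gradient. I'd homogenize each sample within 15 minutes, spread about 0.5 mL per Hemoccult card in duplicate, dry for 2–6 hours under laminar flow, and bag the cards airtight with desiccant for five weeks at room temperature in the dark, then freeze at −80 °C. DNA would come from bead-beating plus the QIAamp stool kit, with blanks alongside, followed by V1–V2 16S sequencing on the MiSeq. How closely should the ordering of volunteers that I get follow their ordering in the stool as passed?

Let's follow a Prevotella cell and its Bacteroides neighbour onto the card. For the first 15 minutes they are still in familiar material, with little time to divide. Then we homogenize and spread them, and both meet oxygen. As anaerobes cooling to room temperature, they essentially stop growing. Many will die, but we only need their DNA to stay in proportion.

Could something grow while the smear is damp? Half a millilitre is a generous load, so the centre may stay moist for hours, allowing a facultative organism such as E. coli a few divisions. That could raise its share of reads, but it would dilute both our genera equally and leave their ratio alone. We should still use the longer drying time for thick smears.

Next come five weeks in the bag, where selective growth or DNA decay could matter. With the water gone, our cells cannot divide and their nucleases barely work, while darkness limits further damage. Some strand breaks accumulate, but we need only roughly 350 intact bases, and both of these Gram-negative cells open readily under bead-beating. To scramble the gradient, storage would have to shift their ratio severalfold, and differently between volunteers. Any drift should be much smaller, whereas people's ratios commonly span orders of magnitude.

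We should therefore recover the original ordering closely, and the plan can go ahead. Rank by the Prevotella-to-Bacteroides ratio, expecting occasional swaps between near neighbours, especially among volunteers with barely detectable Prevotella, who are best treated as tied.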